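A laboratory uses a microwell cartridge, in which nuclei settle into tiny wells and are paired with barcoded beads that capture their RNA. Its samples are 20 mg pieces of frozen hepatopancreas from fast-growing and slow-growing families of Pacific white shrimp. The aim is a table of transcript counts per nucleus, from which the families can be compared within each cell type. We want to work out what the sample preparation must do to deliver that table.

Each usable profile arises when one intact nucleus carries its RNA into one well. A nucleus that bursts earlier gives no profile and spills transcripts into the background. Preparation must therefore free the nuclei, keep them whole and separate them from debris.

We can express the first two demands as follows:

usable nuclei = starting nuclei × fraction released × fraction surviving.

Detergent helps only if it raises release enough to offset any loss of survival. That can be true of fresh or tough tissue. Here, freezing followed by thawing in buffer has already accomplished release. The conventional five to ten minutes of mincing in 0.03% Tween-20 adds little to the first fraction and can collapse the second. Enzyme inhibitors are no remedy, because detergent acts directly on membranes. All this happens before loading, so it applies to wells as it does to droplets.

It follows that the buffer should contain no detergent. From a stock of 146 mM NaCl, 10 mM Tris-HCl at pH 7.5, 1 mM CaCl₂ and 21 mM MgCl₂, take 2 mL and add 20 µL of 2% BSA and 1.86 mL of nuclease-free water. Transfer the tissue from dry ice into 1 mL of this mixture on ice.

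Since force need only disperse the material, about two minutes will do. Mince for 60 seconds, then pipette for 30 with a P1000 and 30 with a P200, allowing no lysis period.

The third demand requires filtration, first at 40 µm and then at 20 µm. Rinse the vessel and both filters with 1 mL of the mixture. Add 3 mL of wash (stock diluted twofold, with 40 U/mL RNase inhibitor), and centrifuge at 4°C for five minutes at 500 g. Resuspend in wash at 20 µL per milligram, here 400 µL, then count and dilute for the cartridge.

This reasoning has only qualitative support and does not establish optimal times or salts, so examine a stained pilot. Ruptured outlines indicate poor survival and call for less force. Only nuclei still enclosed in cells or tissue call for more.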